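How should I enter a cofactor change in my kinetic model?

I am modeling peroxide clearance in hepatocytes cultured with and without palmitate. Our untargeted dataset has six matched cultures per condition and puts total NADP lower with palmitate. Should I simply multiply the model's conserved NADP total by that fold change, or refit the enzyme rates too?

Do neither yet. Unless your assay was validated for both cofactors, that decrease could really be an increase. Treatment may alter their breakdown or ion suppression in extracts, which matching cultures cannot fix.

See whether pentose phosphate metabolites and products of NADP-dependent reactions tell a conflicting story. Then, whatever they show, harvest new cultures into cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, neutralizing with ammonium bicarbonate three minutes later. Measure each form against fresh standards by targeted LC-MS that day, and verify similar spike recovery across conditions. Scale your model using the protein-normalized molar sums.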